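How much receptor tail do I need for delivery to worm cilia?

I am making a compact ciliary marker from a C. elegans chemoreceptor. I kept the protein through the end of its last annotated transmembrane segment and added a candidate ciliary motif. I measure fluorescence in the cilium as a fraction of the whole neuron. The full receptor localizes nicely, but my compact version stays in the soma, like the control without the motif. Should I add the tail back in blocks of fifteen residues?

Try a single residue first. Transmembrane annotations often stop just before the lysines or arginines that help secure the cytoplasmic end of the helix. Without them, your marker may be stuck in the endoplasmic reticulum (ER), however good the motif is. Your first block could rescue simply by including one of them, and you would credit all fifteen residues.

Check the native protein for a basic residue immediately past your endpoint. If you already kept that flank, look for another folding or export fault. Otherwise, proceed this way.

1. Compare four lines expressing the plain truncation, the truncation with the motif, the truncation with its native basic residue, and the truncation with both. If only the last gets out, the junction probably concealed a usable motif. Spend your effort here first.
2. Swap that residue for a neutral one in the combined construct. Equal rescue would point toward spacing.
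3. Test larger pieces, such as an amphipathic helix or lipidation site, separately.
4. Detect these test constructs through a small N-terminal tag. GFP at the cut can stabilize a truncation and mislead you.
5. Subtract background, divide ciliary signal by whole-neuron signal, and obtain one average per worm. Include the full receptor, an untargeted membrane protein and an ER resident. Reaching the cilium no better than the untargeted protein does not establish targeting.
6. If the receptor is glycosylated, compare endoglycosidase H digestion with a PNGase F control. Resistance can support ER exit, but worm glycans differ from mammalian ones, so validate both digests on the full receptor.
7. Repeat in a receptor-null background and remeasure the references. Your marker might depend on the native receptor for delivery.

This idea comes from incomplete rescue of one mammalian receptor, so treat it as a cheap test in worms. Until you run it, retention in the soma does not rule out your motif.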